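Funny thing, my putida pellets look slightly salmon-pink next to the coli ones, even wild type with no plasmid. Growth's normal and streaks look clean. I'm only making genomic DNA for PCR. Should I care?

No, that's normal. P. putida pellets often look salmon-pink beside the cream color of E. coli, most likely because they are rich in cytochromes and other heme proteins. With normal growth and clean streaks, there's no reason to suspect contamination, and the color won't affect your DNA or PCR.

Carry on with your usual Gram-negative prep, using about 0.5 to 1 mL of overnight culture so you don't overload the column. The genome is about 62% GC, so if a PCR is stubborn, try 3 to 5% DMSO or your polymerase's GC enhancer.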